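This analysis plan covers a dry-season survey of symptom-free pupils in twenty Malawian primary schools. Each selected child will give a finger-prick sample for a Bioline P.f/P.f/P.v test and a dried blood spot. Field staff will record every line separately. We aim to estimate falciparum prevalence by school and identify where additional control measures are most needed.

Pupils showing only the falciparum pLDH line will be treated promptly to cover falciparum and classed as "species pending". Some malariae and ovale infections produce this pattern on this kit. Whether that extends to symptom-free screening or densities below about 500 parasites/µL is unknown, and laboratories report differing results, so we will test our lots against PCR-confirmed infections.

Simply dropping these children could hide real falciparum. All their blood spots will therefore undergo four-species PCR, and those containing falciparum will then join their school's numerator.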